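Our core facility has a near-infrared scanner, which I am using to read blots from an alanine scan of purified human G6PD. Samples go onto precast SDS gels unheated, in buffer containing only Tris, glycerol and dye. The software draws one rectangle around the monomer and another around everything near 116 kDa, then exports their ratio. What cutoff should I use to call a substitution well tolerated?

That ratio can reward broken enzyme. Functional G6PD runs as about 70% monomer under these conditions, while variants with impaired structural NADP+ binding persist as slower, dysfunctional dimers. Box the top, middle and bottom dimer bands and the monomer separately, subtract background, and divide each by their sum. Flag substitutions with more top dimer and less monomer than wild type across at least three runs. Normal-looking variants still need activity and thermostability measurements. Laboratories report mixed results, so check the pattern against activity using wild type and defective K403Q.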